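On the inverted grid, healthy mice let go with their hindlimbs while holding on with their forelimbs roughly twenty times as often as mice with an inherited ataxia and muscle disorder that can still hang. The ataxic mice mostly keep their hindpaws attached and pause about three times per trial on average, while healthy mice rarely stop. Both groups hang for most of a two-minute trial. Latency to fall alone therefore misses the impairment, and counting hindlimb releases as grip failures ranks the healthy mice as worse.

Score releases and immobility alongside latency, because they separate the groups when latency does not. Your best bet is to read more releases as better function and more immobility as worse. The likely reason healthy mice release more is better motor ability, although releases may also reflect how much a mouse explores. The comparison does not isolate ataxia, since cerebellar damage, early muscle disease or both could be responsible.

1. Film each trial with a 120 s cutoff, and have an observer score the videos blind to group.
2. Count a hindlimb release when the hindpaws leave the grid while the forepaws hold on. Keep releases out of any error total, and tally missed grasps and grip loss leading straight to a fall separately.
3. Count immobility episodes and sum their duration. Pauses average a little under 3 s, so a 3 s minimum could discard many. Check pause lengths in coded pilot videos before fixing a minimum, trying 1 s first.
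4. Record latency and how many mice reach the cutoff. Similar latencies near the cutoff do not establish normal function.
5. If hang times differ, divide counts and immobile time by time spent hanging.

This pattern holds for 16-week-old woozy (Sil1 mutant) mice compared with heterozygous controls. Immobile time separates the groups in each sex, but the release difference is established only with the sexes pooled. Check before relying on the pattern in other models or at other ages, or on releases in one sex alone. With marked weakness or hindlimb paralysis, dangling may well indicate impairment, and latency may remain the better measure.

If you need that check, compare releases and immobility with beam-walking missteps, using Spearman correlations within each genotype. Fewer missteps with more releases, and more missteps with more immobility, support the default reading, while the opposite trends argue against it.

By default, in ataxic mice that can still hang, report latency, immobility and hindlimb releases separately, and treat releases as a likely sign of better function.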